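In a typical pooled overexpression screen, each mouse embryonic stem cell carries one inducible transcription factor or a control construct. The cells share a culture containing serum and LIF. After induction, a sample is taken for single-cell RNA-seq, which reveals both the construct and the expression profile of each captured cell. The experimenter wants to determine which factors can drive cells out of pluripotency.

Take the main harvest about 24 hours after induction. This follows from the two things detection requires, which are an expression change and enough cells showing it.

Potent factors supply the change within 12–24 hours, despite LIF. Afterward, their cells divide more slowly and die more often. If undifferentiated cells expand at net rate r and responders at r − Δr, their relative representation scales as

exp((r − Δr)t) / exp(rt) = exp(−Δr × t).

A deficit of one doubling per day leaves half after one day and an eighth after three. Since sequencing samples a limited number of cells, allowing several days for differentiation costs the strongest factors their statistical power, even while their barcodes remain detectable.

The procedure follows from this.

1. Locate the earliest clear response. Follow several known strong and weak factors in separate cultures, recording markers, numbers, and death at 12, 24, 48, and 72 hours. The one-day default rests on limited evidence and needs recalibrating for other cells, media, slower induction, or maturation screens.
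2. Sample the pool early, adding an optional harvest near 72 hours for slow factors. Late depletion of SSEA-1-positive cells is an untested option that requires unsorted controls.
3. Measure downstream change by discarding the screened genes and computing about 50 principal components. For each cell, calculate z = (d − mean)/SD, with d its distance to the control centroid and the mean and SD taken from control distances.
4. Apply a Mann–Whitney test against controls for each factor, requiring adjusted P < 0.01. Repeat for pluripotency and lineage genes, and inspect direction separately because distances are unsigned.
5. Publish counts with scores. Since depletion alone can erase significance, retain early hits and retest fading factors individually.
6. Assess commitment by removing the inducer and profiling on day 7, because an early response shows only that a program has begun.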